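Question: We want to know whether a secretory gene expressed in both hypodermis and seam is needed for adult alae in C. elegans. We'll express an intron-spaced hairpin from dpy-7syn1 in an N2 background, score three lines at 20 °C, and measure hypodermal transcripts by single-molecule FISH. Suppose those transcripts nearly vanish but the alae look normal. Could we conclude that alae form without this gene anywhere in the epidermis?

Best answer: Most people would ask whether the hairpin worked, but your supposed FISH result answers that.

What catches my eye is that you'd treat and measure one place, then draw a conclusion about two. An agent that can travel doesn't necessarily act everywhere within reach, and any cells it spares can go on doing the job. The target then looks dispensable.

Your treated tissue is the hypodermis, and you're counting on systemic RNAi to cover the seam, which makes the alae. If the seam retains the transcript, you could dismiss a gene that is essential for them.

That is a real possibility. For unknown reasons, a dpy-7 hairpin, apparently the dpy-7syn1 version, can strongly silence hypodermal GFP with no visible loss of seam GFP in transport-competent worms. The evidence doesn't exclude modest knockdown, and results elsewhere are mixed: neuronal hairpins, for instance, can silence the seam. So expect a local effect and check it. Count FISH spots in the seam too, and try a GFP hairpin against reporters in both tissues, with exposures set on non-carriers.

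Keep dpy-7syn1 for the hypodermal test, as the native promoter's weak activity in dividing seam cells would blur it. Before claiming anything about the whole epidermis, add a seam hairpin driven by the first intron of srf-3 fused to minimal pes-10, and confirm that the seam transcript falls.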